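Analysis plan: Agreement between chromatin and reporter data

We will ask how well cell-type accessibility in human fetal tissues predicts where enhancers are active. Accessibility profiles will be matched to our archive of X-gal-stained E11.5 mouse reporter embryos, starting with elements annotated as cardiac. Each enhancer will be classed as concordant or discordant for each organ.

The usual first move would be to accept the archived annotations. That could create false mismatches, because some liver-accessible "heart-only" enhancers do stain mouse liver, albeit on evidence limited to expert appraisal and unquantified photographs of single embryos.

We will therefore rescore livers blind, prioritizing liver-accessible elements. A few remaining negatives will be sectioned with liver-positive and stained nontransgenic controls. Should reporter stain appear solely in sections, we will section such embryos before assigning liver discordance. Should the readings coincide, we will calculate agreement from the new whole-mount scores.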